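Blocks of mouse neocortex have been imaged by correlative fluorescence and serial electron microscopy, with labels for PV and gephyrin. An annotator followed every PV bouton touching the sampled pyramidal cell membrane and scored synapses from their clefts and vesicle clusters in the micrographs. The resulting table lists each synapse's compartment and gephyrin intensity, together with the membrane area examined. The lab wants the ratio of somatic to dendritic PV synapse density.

Hastily dividing raw counts would confuse density with area sampled. Each expected count is N = density × A × p, where A is area and p is detection probability. Therefore:

density ratio = (N_soma/A_soma)/(N_dend/A_dend) × p_dend/p_soma.

When scoring requires gephyrin, the last factor exceeds one, because somatic PV synapses more often lack detectable signal. Here, ultrastructure decided what counted, so gephyrin excluded nothing and both probabilities should be near one. The factor drops out. Keep every listed synapse, divide each count by its area, and take the ordinary ratio.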